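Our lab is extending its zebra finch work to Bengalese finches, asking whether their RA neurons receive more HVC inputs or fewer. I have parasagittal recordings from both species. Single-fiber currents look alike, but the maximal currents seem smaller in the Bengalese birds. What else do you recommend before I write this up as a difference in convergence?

A quick conclusion could mistake severed axons for a species difference. Fibers can leave a parasagittal slice even when both nuclei sit equally far laterally, and the loss may differ between species. For zebra finches, cut obliquely, with each hemisphere dorsal side down on a roughly 26° ramp. That figure is weakly established and cannot be assumed for Bengalese finches. In each species, test several tilts against flat-cut opposite hemispheres, and adopt the plane yielding the greatest maximal current without changing single-fiber size. Only then compare counts, treating both as lower bounds.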